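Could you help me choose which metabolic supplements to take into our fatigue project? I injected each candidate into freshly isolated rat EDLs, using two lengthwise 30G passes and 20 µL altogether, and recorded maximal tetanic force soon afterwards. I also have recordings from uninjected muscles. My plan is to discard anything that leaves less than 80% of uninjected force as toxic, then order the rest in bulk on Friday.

Hold the order, because that cutoff could reject every harmless candidate. Your needle passes alone should cost about 30% of maximal force, far more than the needle's width suggests, and tolerated solutions may leave only about 60–65%.

Run untreated, needle-only and vehicle muscles with matched handling, testing at 100–200 Hz. Expect both punctured groups near 0.7 times untreated, since 20 µL of saline adds no detectable loss. That factor is thinly supported, so use your measured value. Then shortlist supplements by candidate force divided by vehicle force.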